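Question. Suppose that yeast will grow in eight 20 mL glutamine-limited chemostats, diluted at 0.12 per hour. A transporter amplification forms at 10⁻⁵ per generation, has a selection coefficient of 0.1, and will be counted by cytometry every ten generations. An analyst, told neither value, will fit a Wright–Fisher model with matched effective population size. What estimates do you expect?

Model answer. The analysis dictates how the process unfolds and leaves only two numbers adjustable. Whatever is wrong in the dictated part has to be made up by those numbers, often without spoiling the fit. Similarly, an animal-tracking model that insists on bell-shaped variation can explain an outlying movement only by inventing a change of behaviour.

Here the imposed life cycle leaves out overlapping generations, nutrient-dependent growth and culture start-up. Which matters most is unknown, but the formation rate absorbs the resulting timing error. In chemostats under selection this strong, the error is known to run upwards, making the locus seem too unstable.

I therefore expect a good fit and a selection coefficient near 0.1, but a rate of roughly 3–5 × 10⁻⁵, with a 95% credible region that excludes the truth. The analyst should fit each vessel with an explicit chemostat model that starts at inoculation. Alternatively, they should simulate chemostat trajectories with known rates, fit them with Wright–Fisher, and divide the experimental estimate by the ratio of fitted to true rate.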